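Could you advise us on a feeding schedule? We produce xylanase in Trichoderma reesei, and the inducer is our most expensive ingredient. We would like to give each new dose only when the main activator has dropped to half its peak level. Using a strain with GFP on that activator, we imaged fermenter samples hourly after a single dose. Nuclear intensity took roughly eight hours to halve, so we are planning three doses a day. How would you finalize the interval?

Your curve arises as fusion protein is made, enters nuclei and is eventually broken down. Breakdown can destroy the activator yet spare the tightly folded GFP, which in this species apparently tends to remain nuclear. Eight hours may thus reflect the tag's persistence, and you could be dosing long after the activator has run low. How large that gap is must be measured for your fusion.

1. Run another single dose. Whenever you image, freeze biomass at once, sampling more closely during the first three hours.
2. Prepare cold extracts with protease inhibitors, and run about 20 µg of each on an anti-GFP Western blot. Include untagged and lightly loaded GFP-only controls, and keep the 27 kDa region.
3. Measure unsaturated bands, and work out what share of each lane's GFP-specific signal is full-length.
4. If the share remains high, keep your imaging estimate. If it declines, set the interval by when the loading-normalized full-length band reaches half its peak.

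Check xylanase transcripts across the chosen interval before committing the fermenter to it.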